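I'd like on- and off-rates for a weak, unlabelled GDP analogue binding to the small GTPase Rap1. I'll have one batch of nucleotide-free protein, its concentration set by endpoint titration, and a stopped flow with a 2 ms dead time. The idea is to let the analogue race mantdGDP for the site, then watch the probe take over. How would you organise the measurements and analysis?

You will be inferring an invisible process from a signal that something else could also produce. A fit can only divide signal among the causes it is offered, so those listed collect the share of any left out. In air pollution accounting, omitting gas combustion can enlarge the estimate for garbage burning, probably because their chemical markers overlap.

Your shared marker is late fluorescence. It could come from protein that first held the analogue, or from protein that wasn't yet able to bind anything. KRas appears to have such a pool, around 20–30%, and an endpoint titration won't reveal it. Whether Rap1 does needs testing. If so, ignoring it should make the analogue seem to win more of the initial race, exaggerating its on-rate.

Begin by asking whether the protein gives a slow phase without analogue. Record 1 µM Rap1 with 1 µM probe for your longest planned duration, then repeat with 0.5, 1 and 3 µM analogue at constant millimolar magnesium. Fit the first trace by integrating one-step binding. A double exponential proves nothing, since equimolar binding has a long tail anyway. If the signal rises beyond that tail, add slow exchange between non-binding and competent protein, starting at equilibrium with the proportions fitted. Require one set of constants to describe all four traces.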